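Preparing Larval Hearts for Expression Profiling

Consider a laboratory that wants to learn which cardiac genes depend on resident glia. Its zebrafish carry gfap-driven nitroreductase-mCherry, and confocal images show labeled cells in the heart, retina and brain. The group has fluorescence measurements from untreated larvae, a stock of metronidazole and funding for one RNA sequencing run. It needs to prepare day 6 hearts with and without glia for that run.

Expression data from a dissected heart reflect everything that happened to the animal beforehand. A metronidazole bath damages both cardiac and central glia in this line, and no later analysis can separate their effects on the gene list.

Prepare the samples by injecting metronidazole or matched vehicle into the caudal vein during days 3 to 5. Although averaging the dose over the body suggests roughly a hundredfold dilution, the heart receives the bolus before it disperses. Nervous tissue is permeable to the drug but may receive too little for ablation. This explanation is plausible but unmeasured.

Before sequencing, pilot the dose and schedule. On day 6, subtract background from cardiac and retinal mCherry, and calculate each organ's loss as 1 − treated mean / vehicle mean. Choose the lowest exposure that depletes the heart, and require a retinal confidence interval that excludes unacceptable loss. Evidence for sparing is limited, so inspect the brain directly too. Finally, confirm key expression changes after laser ablation of the same cardiac cells, with its own control.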